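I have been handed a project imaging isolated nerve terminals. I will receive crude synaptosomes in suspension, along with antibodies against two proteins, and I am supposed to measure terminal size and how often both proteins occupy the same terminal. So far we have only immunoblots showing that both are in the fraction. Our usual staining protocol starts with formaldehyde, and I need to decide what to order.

Both measurements require each spot to be one terminal, which makes the fixative my main decision. Formaldehyde sticks free synaptosomes together despite chilling, short exposure and glycine, probably because its reversible chemistry escapes quenching. I could end up measuring two terminals as one.

I will order the amine crosslinker EGS and dissolve it fresh in dry DMSO. After one 27-gauge needle pass in cold, amine-free PBS, my sample gets 2 mM EGS for 10 minutes, followed by 50 mM glycine, pH 7.0, for half an hour at 4°C. Being negatively charged, the terminals will attach to positive polylysine glass during an hour's rest. I need neither a centrifuge nor a surface crosslink before staining.

What else could fool me? Terminals also aggregate before fixation, so I will work promptly and pellet sparingly. I will stain for VGLUT1 and VGAT, which rarely share a terminal, and distrust my colocalization if they often coincide. Support for EGS is only qualitative, so I will also check sizes against unfixed material and validate both antibodies.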